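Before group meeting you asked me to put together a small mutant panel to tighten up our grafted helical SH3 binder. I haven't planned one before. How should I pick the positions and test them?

Start with about 12 to 16 single mutants, chosen from the structure or a model of the complex. For these, leave the bundle's core and the main anchor residues alone, and pick four to six positions at the interface rim, where gains are usually easiest.

Try two or three substitutions at each. Use larger hydrophobics beside unfilled pockets, and complementary charges near the RT and n-Src loops, which are often acidic and help set specificity. Replacing an exposed mid-helix glycine with alanine can also help, but if the graft is a polyproline helix, preserve its PxxP prolines. Use ProteinMPNN, Rosetta or known ligands of this SH3 domain to shortlist changes. Include the parent and one anchor-to-alanine negative control.

Add three interhelical disulfide variants (Cβ atoms 3.5 to 4.5 Å apart), two near the motif and one joining the far ends of the helices carrying it. Even stable bundles can splay, so a distant tie may improve binding, though only testing will tell. Assay these as oxidized monomers, without reductant.

Purify them all side by side at small scale and measure Kd by BLI or fluorescence polarization competition, spanning roughly tenfold either side of the parent's Kd and recentering for large gains. Run independent duplicates with the parent on every plate, and treat changes under twofold as uncertain. Measure concentrations carefully, recalculating the extinction coefficient whenever you add an aromatic.

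Check winners by size exclusion and against another SH3 domain, since stickiness can pass for affinity, then combine the best two or three. If nothing improves, or the model is doubtful, do an alanine scan to confirm the interface before moving to a yeast display library.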